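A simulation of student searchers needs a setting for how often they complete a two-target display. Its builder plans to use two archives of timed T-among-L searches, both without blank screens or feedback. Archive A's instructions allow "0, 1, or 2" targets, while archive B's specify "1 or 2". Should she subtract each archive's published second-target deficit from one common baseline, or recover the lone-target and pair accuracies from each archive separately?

Every such deficit is measured from its own group's baseline, so she should recover the separate accuracies.

Let e and h be the hit rates for easy and hard targets appearing alone. Independent detection predicts that both will be found with probability b = e × h. If the observed pair rate is d, the published deficit is S = b − d.

Subtracting this from a common baseline c gives

c − S = d + (c − b).

The reconstructed pair rate is therefore wrong by exactly c − b. The higher an archive's own baseline, the worse its simulated searchers will look.

That matters here. Students promised a target find more lone ones, at least partly because they persist longer when they have found nothing, while completing pairs about as often. Archive B should thus have a higher b and a similar d. The shortcut would turn its better lone-target detection into a fictitious weakness on pairs.

She should set pair completion directly from d, keep e and h as separate inputs, and label each set with its exact instructions.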